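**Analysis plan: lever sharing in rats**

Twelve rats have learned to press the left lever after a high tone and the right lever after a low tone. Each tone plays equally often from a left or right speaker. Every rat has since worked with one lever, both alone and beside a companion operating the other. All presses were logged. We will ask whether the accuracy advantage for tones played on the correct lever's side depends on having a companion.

A quick test of the compatibility-by-condition interaction could credit the companion with a difference caused by indiscriminate pressing. Our rats have only been taught to choose between levers. If they always press when alone, compatible and incompatible accuracy will both be 50%, leaving no room for an effect.

We will therefore first report absolute accuracy, the press rate for the assigned tone (H), and the press rate for the other tone (F), by rat and condition. Solo data will count as a control only where H clearly exceeds F.

Rats that fail will receive go/no-go training from a central speaker, earning food for correct presses and progressively longer waits. We will then collect every condition afresh, recheck H and F, and fit a binomial mixed model with compatibility, condition and their interaction, grouping by rat.

A validated solo effect will mean that no companion is required. An exclusively joint effect will prompt a matched nonsocial control. Because published findings conflict, we will test whether training uncovers a solo effect without assuming that it does.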